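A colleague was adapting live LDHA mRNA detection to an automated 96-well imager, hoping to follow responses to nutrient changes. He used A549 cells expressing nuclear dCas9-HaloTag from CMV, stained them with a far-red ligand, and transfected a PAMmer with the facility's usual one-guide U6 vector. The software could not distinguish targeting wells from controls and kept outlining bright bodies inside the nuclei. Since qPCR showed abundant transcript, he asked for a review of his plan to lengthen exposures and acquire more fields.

Collecting more light is the standard response to a weak plate assay, but it cannot reveal complexes that never formed. The nuclear bodies suggest unloaded dCas9 in nucleoli. Whatever the tag or camera, CMV can produce more protein than one guide cassette can supply.

He should assemble three to six full cassettes in one vector, giving each a U6 promoter, the LDHA spacer, a scaffold and a terminator, and add a spectrally distinct transfection marker. Ideally, he should also place dCas9 under Tet-On control to limit cytoplasmic leakage. About 1 µg/mL doxycycline, given 12 hours before transfection, is a starting dose to adjust until guide-free cells show only nuclear fluorescence.

Support for this design outside U2OS cells is thin, so his next plate should contain one, three and six copies, each with PAMmer and a copy-matched non-targeting control. After about 24 hours, the software should divide background-subtracted mean cytoplasmic intensity by background-subtracted mean nuclear intensity in roughly 100 marker-positive cells per condition. Rising ratios with fading nucleoli would justify moving on to smFISH validation.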